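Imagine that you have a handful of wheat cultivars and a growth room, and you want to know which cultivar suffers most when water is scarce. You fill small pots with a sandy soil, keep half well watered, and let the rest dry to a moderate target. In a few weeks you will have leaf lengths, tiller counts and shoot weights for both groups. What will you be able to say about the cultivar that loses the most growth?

You can call it the most sensitive to soil drying. To say "water shortage" claims more, because drying also changes what the roots must push through. Take potted loamy sand to between −100 and −200 kPa and its penetration resistance can roughly triple, even if you packed it loosely. Give young wheat that much resistance, with all the water and nitrate it needs, and it makes shorter leaves and fewer tillers, in some cultivars more than others.

So plant spare pots, packed like the rest, and let the plants dry them to your target. Push a penetrometer with a 2 mm, 30° cone into the root zone, and repeat in wet pots. Low, similar readings make hardening an unlikely confounder. A clear rise matters, as 0.75 MPa already stunts wheat.

Would that rise prove hardness did the damage? No, its share remains unsettled, and water deficit or a smaller nitrate supply could be responsible. Match your feeding and drying rates, write the resistance next to the matric potential, and say "soil drying" until you have separated the stresses.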